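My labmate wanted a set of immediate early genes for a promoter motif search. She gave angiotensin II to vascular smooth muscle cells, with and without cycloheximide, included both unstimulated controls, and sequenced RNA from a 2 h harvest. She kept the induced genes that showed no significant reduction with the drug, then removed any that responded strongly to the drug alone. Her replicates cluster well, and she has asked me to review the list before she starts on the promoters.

Used as it stands, the list could pass off second phase genes as immediate early, and the search could return motifs for factors that must first be synthesized. A gene can be missing half its induction at 1 h yet look untouched at 2 h. The likely reason is that cycloheximide keeps RNA accumulating through stress kinase activity and the absence of newly made repressors. Her filter misses such genes because they may hardly respond to the drug alone.

The essential repair is to test each gene as its induction begins.

1. She should map onset with angiotensin II at 0.5, 1, 2 and 4 h. Onset alone cannot give the class, since second phase genes can appear within an hour and some immediate early genes rise late.
2. She should repeat the untreated (U), angiotensin (S), cycloheximide (C) and combined (B) arms at onset and later, typically 1 and 2 h, adding 0.5 h for the fastest genes. A 10 minute pretreatment at 20 μM is a reasonable start, with C exposed just as long as B.
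3. Where induction is significant, she should use unlogged normalized counts to estimate inhibition as 1 − (B − U)/(S − U). She should compare this with 1 − (B − C)/(S − U), which assumes additivity, and flag conflicting calls.
4. She should retain genes inhibited by less than 20% from their first rise, including superinduced ones. Those inhibited by 20–80% early are probable second phase, however well they recover. Those above 80%, with no response to the drug alone, are clear second phase.
5. She should plot every arm over time. Immediate early genes often overshoot with cycloheximide by 2 h, so mere equality deserves a closer look.

These boundaries are conventional, and the evidence for recovery comes from a single cell system. Her plots will show whether it occurs here. Meanwhile, the list should be headed "cycloheximide-resistant at 2 h, class unresolved."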